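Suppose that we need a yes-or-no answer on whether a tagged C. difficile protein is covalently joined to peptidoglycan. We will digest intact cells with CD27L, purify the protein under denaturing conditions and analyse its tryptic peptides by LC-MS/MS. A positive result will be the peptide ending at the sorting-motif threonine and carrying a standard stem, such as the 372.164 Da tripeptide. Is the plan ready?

The familiar objection is that wall fragments might merely stick to the protein, but the plan demands a modified peptide after denaturing purification.

A subtler issue is that a mass can belong to several related molecules, of which the analyst sees only the anticipated one. Reverse transcriptase assays suffer from this when jumps to the wrong template give products of the right length. In our preparation, stems can lose L-Ala, and the apparent tripeptide is most likely its isomer, beginning at D-Glu and ending in D-Ala.

For that confusion to matter, the two readings would have to give different answers. Both, however, contain meso-diaminopimelate, both come from peptidoglycan, and both match the search. Either establishes covalent attachment. Run the experiment unchanged and, if the modified peptide appears, report the protein as wall-anchored.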